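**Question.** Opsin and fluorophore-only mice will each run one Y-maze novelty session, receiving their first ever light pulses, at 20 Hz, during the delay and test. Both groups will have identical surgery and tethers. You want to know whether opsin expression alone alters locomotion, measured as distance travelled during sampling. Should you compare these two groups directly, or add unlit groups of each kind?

**Model answer.** The controls receive a manipulation of their own, which raises the possibility of a baseline already shifted towards the effect sought. One conditional Atf4 mouse line illustrates this: its controls already lack the protein, so deleting the gene appears to do nothing.

For such masking, the manipulation must be able to reach the measured outcome. Delay-plus-test light can reach novelty preference, lowering it to chance even without opsin, probably through distraction, whereas sample-phase light leaves it intact.

That may well happen to these mice. However, their sampling distance is recorded before they have ever seen a pulse, and later light cannot change it. Unlit groups would be treated identically up to that point and would cost extra animals. Compare sampling distance directly between the two planned groups.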